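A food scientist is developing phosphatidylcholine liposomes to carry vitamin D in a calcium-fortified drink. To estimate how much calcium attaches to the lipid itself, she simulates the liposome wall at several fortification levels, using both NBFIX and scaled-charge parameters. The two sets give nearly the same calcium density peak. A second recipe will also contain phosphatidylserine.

1. Do the matching peaks establish equal attachment?

No. NBFIX suppresses direct contact, yet hydrated ions can stay at the same depth, hiding much weaker binding.

2. What should she measure?

She should count each ion within 0.325 nm of any phosphate or carbonyl oxygen once, average over frames, and divide by all lipids. She then plots this against bulk concentration, 55.5 M times the ion-to-water ratio far from the wall.

3. What changes for the second recipe?

She must include carboxylate oxygens and compare afresh, because NBFIX need not bind less with phosphatidylserine.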